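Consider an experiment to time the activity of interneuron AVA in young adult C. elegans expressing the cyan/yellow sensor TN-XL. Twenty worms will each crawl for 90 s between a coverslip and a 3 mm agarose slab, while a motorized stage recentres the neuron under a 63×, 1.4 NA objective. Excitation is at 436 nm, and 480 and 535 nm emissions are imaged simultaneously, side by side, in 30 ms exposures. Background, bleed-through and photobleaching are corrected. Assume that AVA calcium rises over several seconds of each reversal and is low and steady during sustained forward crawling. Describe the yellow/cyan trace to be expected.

Let's start with the sensor. Calcium binding to TN-XL increases energy transfer from cyan to yellow, so yellow rises, cyan falls and their ratio increases. Its response is fast relative to a rise lasting several seconds, so we expect little distortion of the timing.

Our main worry is movement. At 1.4 NA the focal depth is small, and a crawling worm will carry AVA in and out of best focus. However, we collect both colours simultaneously, so shared brightness changes largely cancel. At a rough crawling speed of 200 μm/s, the cell moves about 6 μm per exposure before stage compensation, but any blur is also shared. To mimic the signal, a colour-dependent error would have to persist for seconds and follow reversals specifically. With registered channels and a region covering the soma, brief noise or occasional lost frames are much more likely. The thick agarose is no obstacle when we image through the coverslip.

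We should also consider that 436 nm light can provoke avoidance. That could change how often the worms reverse, but AVA would still be active during those reversals.

So we expect a low, roughly flat yellow/cyan ratio during sustained forward crawling. It should begin climbing around each reversal's onset, rise over several seconds, peak near the end of backing and decay towards baseline once forward movement resumes. Longer reversals should generally give larger peaks, and closely spaced ones may merge. Aligning the twenty worms' traces to reversal onset should reveal a clear upward ramp.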